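What leaves a sample along with the waste? Chemists clear plasma of protein before measuring steroids, but some steroid goes into the discarded pellet, probably because it is bound to that protein. The remaining liquid is cleaner, yet holds less hormone than the plasma did.

Microscopists lose part of a retina's rim when they dissect it for mounting. Cells are sparse there, so the remaining tissue gives too high a density, however carefully it is counted. Both losses are tied to the quantity being measured.

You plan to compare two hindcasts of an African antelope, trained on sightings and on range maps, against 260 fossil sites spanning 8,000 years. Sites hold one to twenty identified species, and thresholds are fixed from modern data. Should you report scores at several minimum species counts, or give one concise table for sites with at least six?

A minimum discards records, and when the discards are distinctive, the remainder answers a different question.

| Part | Plasma | Retina | Fossils |
|---|---|---|---|
| Step | Precipitation | Dissection | Richness minimum |
| Loss | Trapped steroid | Sparse rim | Sites often predicted unsuitable |
| Reads lower | Recovery | Total count | Specificity |

Losing correctly predicted absences reduces specificity, while losing missed presences increases sensitivity. A lone table would pass off both shifts as properties of the models. Unlike lost steroid, however, the discarded absences are of doubtful quality, so simply restoring them doesn't settle matters.

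Take the first option. Filtering can lower the true skill statistic and AUC even as sensitivity and precision rise, although the evidence covers only one species. Use it to test whether your comparison is stable. Begin with all sites and lift the minimum by one up to about ten, stopping if presences or absences become scarce. At each step, give counts and prevalence, and see whether the same hindcast leads.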